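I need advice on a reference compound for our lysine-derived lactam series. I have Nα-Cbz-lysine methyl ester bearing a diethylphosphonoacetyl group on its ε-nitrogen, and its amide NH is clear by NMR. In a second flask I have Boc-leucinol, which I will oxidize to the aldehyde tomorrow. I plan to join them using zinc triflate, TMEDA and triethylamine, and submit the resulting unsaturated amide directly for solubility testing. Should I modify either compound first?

Your phosphonate and aldehyde are on separate molecules, and the product stays open-chain. Amide substitution becomes an issue when both groups belong to one chain that must close to a 12-membered ring. There, a dimethoxybenzyl group on the lysine ε-nitrogen helps, while one beside the aldehyde can prevent closure. You have no ring to form, so use both compounds as they are.

1. Oxidize the alcohol with 1.2 equivalents of Dess–Martin periodinane in dichloromethane for about 90 minutes, then wash with thiosulfate and bicarbonate.
2. Combine the phosphonate with Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF. Use an ordinary concentration, because high dilution would only slow the meeting of the two partners.
3. Add the aldehyde promptly, since protected amino aldehydes can racemize on standing. Stir at room temperature and follow the reaction by LC-MS.
4. Purify the product, confirm its mass, and look for the vinyl coupling near 15 Hz that marks the E isomer.

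You can then send it for testing as planned.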